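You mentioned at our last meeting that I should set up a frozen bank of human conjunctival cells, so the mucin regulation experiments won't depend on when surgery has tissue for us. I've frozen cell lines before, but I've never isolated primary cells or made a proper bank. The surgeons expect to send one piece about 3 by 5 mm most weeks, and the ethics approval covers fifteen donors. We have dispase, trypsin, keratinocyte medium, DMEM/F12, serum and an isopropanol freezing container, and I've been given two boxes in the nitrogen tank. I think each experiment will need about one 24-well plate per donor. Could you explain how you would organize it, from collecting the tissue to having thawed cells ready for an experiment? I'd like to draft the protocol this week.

Pilot two donors first. On plastic in keratinocyte medium, MUC5AC production can stop within two weeks while staining and some secretion persist, possibly from leftover stores.

Collect tissue in cold DMEM/F12 with antibiotics, trim the stroma, and incubate in dispase (about 2 U/mL, overnight, 4°C). Scrape off the epithelium, saving some for RNA and protein. Trypsinize for 5 to 10 minutes, neutralize with serum, spin, and seed one collagen-coated 12-well well per donor in keratinocyte medium. Grow tiny pieces as explants.

At 70 to 80% confluence, passage into two T25s. Freeze these subconfluent at 300,000 cells per vial in medium with 10% DMSO and 20% serum, expecting roughly four to eight vials. Use your container overnight at −80°C, then transfer to nitrogen, logging donor, passage and position.

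For experiments, thaw into a T75, allowing about a week before plating. Test-thaw each donor for viability, mycoplasma, K19 and your target mucins. Follow MUC5AC mRNA and full-size protein against the fresh sample, plus stored and secreted mucin, at days 7 and 14. If these collapse, try DMEM/F12 with serum, or use fresh tissue for goblet cell experiments.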